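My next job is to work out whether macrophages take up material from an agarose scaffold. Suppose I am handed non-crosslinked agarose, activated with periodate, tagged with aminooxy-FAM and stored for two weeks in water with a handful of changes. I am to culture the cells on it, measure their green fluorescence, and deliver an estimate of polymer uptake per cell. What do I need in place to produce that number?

My estimate assumes that FAM travels only with agarose. Two weeks of occasional water changes can leave unbound FAM behind, however clean the storage water looks. If cells picked that up, I would report uptake of polymer they never ingested.

So I need a mobility measurement before I need cells. I'll make a 1.5% gel from the batch, add culture medium, and photobleach three 10 µm spots about 100 µm up from the glass. Each gets 500 seconds of observation, and one gets up to two hours. I also need to see recovery in a gel with deliberately added FAM at those settings, or a lasting dark spot tells me little.

If my sample brightens again, I'll rinse it, dissolve it in DMSO for 90 minutes, and bring it out with acetone. An acetone rinse, a night in acetone, water and acetone rinses, and two days of drying in the dark complete the cleanup, which works for this conjugate. Then I'll repeat the measurement.

I'll seed the macrophages only on material that bleaches well and stays dark.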